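Serine 505 of the enzyme phospholipase D1 gains a phosphate when cells run short of glucose. Replacing it with alanine reportedly leaves the enzyme inactive even at rest, for reasons unknown, so its failure to respond says little about the phosphate. Glutamine blocks the modification while preserving resting activity.

The repair protein 53BP1 holds a partner through short motifs. Alanines introduced to remove nearby phosphorylation sites can loosen that hold even when the motif cores are untouched, probably because the partner contacts a longer stretch. In both proteins, a supposedly specific change does extra harm, and its intended target collects the blame.

Exercise.

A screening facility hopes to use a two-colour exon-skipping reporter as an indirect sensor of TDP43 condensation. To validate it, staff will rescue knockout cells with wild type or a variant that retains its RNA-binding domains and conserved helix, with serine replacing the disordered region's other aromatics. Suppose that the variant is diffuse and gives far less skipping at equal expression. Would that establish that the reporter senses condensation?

Solution. The aromatic replacement corresponds to the alanines, and the retained helix to the motif cores. Protecting a recognised element says nothing about jobs done by its surroundings. The reporter could therefore be responding to damage unrelated to condensation, and the supposed result would not validate it. A screen built on it could miss compounds that simply dissolve condensates, while collecting those that harm splicing in other ways.

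In TDP43 the extra damage is real. Two tryptophans in the disordered flank support exon skipping, and replacing them impairs it while droplets still form. As with glutamine, a better-chosen change separates the functions: converting only the phenylalanines to serine abolishes condensation and leaves skipping nearly normal.

The facility should test these two narrower variants at matched expression, keeping the helix and tyrosine in both. It should expect the reporter to flag the tryptophan mutant, which condenses, and largely overlook the phenylalanine mutant, which does not. It will need to score condensation directly by imaging.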